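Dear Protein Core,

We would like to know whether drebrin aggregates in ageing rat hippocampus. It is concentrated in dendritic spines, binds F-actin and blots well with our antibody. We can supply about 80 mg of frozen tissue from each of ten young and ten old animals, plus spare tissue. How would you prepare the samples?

Dear colleagues,

We would normally isolate aggregates by insolubility, but your protein may share that property when perfectly healthy. A readout that responds to two things exaggerates whichever one it is labelled as, especially the rarer. Enzymologists meet this with Sirt4: they count spent cofactor as product, although one substrate also makes the enzyme waste cofactor.

For you, the surplus would be functional drebrin attached to filaments. If old rats have less of it, they could appear protected from aggregation. We can only suspect this for drebrin, but for another actin binder, TRIOBP-1, pellets washed even with high salt and 0.2% sarkosyl can give half the signal where aggregates are more common.

We would therefore use a stringent preparation, kept cold throughout. It involves two extractions in 0.5% Triton, two washes in 1.6 M sucrose with Triton, 16 hours in 1 M NaCl with 40 units/mL DNase I plus magnesium and calcium, a rinse, and two washes in 0.5% sarkosyl. The pellet is dissolved in 8 M urea with 1% SDS. Please send the spare tissue first, along with some containing a known aggregate, so that we can tune the washes to clear actin while preserving that aggregate.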